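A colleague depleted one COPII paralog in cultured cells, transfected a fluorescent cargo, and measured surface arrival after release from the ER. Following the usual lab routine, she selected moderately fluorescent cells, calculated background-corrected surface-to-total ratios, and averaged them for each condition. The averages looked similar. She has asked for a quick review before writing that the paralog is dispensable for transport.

That conclusion is premature, because she excluded the cells most likely to show a defect. The remaining paralog may cope with moderate cargo loads yet fall short under heavy ones.

She should restore all healthy, cargo-positive cells with unsaturated images. Averaging them together would still dilute the effect, so she needs low, medium and high expression classes, with boundaries shared between conditions in each replicate. The brightest fifth of controls is a reasonable starting definition of high. For every class, she should report inhibition as 100 × (1 − median knockdown ratio / median control ratio), treating high expressers as the main comparison.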